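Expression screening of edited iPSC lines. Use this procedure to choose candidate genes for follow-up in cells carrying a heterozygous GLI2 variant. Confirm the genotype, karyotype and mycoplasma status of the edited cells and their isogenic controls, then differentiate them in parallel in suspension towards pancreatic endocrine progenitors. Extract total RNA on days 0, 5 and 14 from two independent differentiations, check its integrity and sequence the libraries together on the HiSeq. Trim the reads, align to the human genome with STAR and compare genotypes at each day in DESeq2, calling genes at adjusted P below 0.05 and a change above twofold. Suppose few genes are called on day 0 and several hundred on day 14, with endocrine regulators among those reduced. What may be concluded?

The first question is whether two differentiations could produce this pattern through run variation or processing alone. Differentiation efficiency does vary, and the spread grows with time, so a quiet day 0 does not exclude it. However, the genotypes are differentiated in parallel, the libraries are sequenced together, and DESeq2 borrows information across genes to estimate dispersion. To generate several hundred calls above twofold, an accidental difference would have to be large and follow genotype in both runs. That is possible but less likely than a real difference between the lines. Low replication will mainly cause modest effects to be missed and some borderline calls to be unreliable.

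A second concern is that an edited clone may differ for reasons other than GLI2. The isogenic background, karyotype checks and similar starting profiles make a gross abnormality unlikely, although a subtle difference in differentiation tendency could remain. This limits firm attribution to the variant, but it does not undermine choosing genes to test.

Bulk RNA also reflects cell composition. Halving the proportion of endocrine progenitors could halve their markers without changing expression in any individual progenitor. That is quite plausible, but it would itself represent impaired or delayed differentiation, so it affects the mechanism more than the finding.

The supported conclusion is that the edited cells resemble controls at the pluripotent stage and diverge by day 14, with reduced endocrine gene expression consistent with the variant impairing endocrine progenitor development. The reduced regulators are sound candidates, particularly those changing in both runs or already shifting on day 5. They are not yet shown to be direct GLI2 targets. Follow-up in an independent or corrected clone would test causation, and staining for markers such as PDX1, NKX6-1 and NEUROG3 would distinguish fewer progenitors from lower expression per cell.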